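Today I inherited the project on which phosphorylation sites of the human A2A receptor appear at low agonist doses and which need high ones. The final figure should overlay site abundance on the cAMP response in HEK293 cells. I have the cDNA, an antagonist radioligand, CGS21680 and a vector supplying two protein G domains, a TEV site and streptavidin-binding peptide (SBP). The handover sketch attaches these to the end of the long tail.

I should put the cassette on the N-terminus and establish normal agonist potency before mapping any sites. The tail looks roomy, but it faces G proteins and regulators. About 20 kDa of this tag there makes A2A need roughly twenty times more agonist for a half-maximal cAMP response, probably through poorer Gs coupling. My overlay would describe an impaired receptor, and antagonist affinity would give me no warning. The N-terminus is short and has no signal peptide, yet it accepts the cassette.

First, I will assemble the promoter, Kozak sequence and start codon, both protein G domains, TEV site, SBP and complete receptor with its own stop codon. That order keeps SBP attached after cleavage.

Next, I need about three stable clones plus untagged controls. Antagonist saturation binding will give Kd and Bmax, letting me pair lines of similar expression. Otherwise, spare receptors could disguise a defect.

I will then measure cAMP across the whole CGS21680 range, because a saturating dose can look fine despite lost potency. I will proceed if EC50(tagged)/EC50(untagged) is about one, allowing for scatter between clones, and the maxima agree.

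For purification, I will solubilise membranes in 0.1–0.5% dodecyl maltoside at a detergent-to-protein mass ratio of 4:1 to 8:1, with phosphatase inhibitors. After clarifying and diluting to 0.1–0.2%, I will bind to IgG, cleave with TEV, bind to streptavidin and elute with biotin. Untransfected cells will get identical handling.

Finally, I must check how much receptor reaches the surface, since immature receptor from the endoplasmic reticulum will dilute the responsive pool. Normal cAMP does not prove normal phosphorylation either, so I should confirm the key sites on untagged receptor.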